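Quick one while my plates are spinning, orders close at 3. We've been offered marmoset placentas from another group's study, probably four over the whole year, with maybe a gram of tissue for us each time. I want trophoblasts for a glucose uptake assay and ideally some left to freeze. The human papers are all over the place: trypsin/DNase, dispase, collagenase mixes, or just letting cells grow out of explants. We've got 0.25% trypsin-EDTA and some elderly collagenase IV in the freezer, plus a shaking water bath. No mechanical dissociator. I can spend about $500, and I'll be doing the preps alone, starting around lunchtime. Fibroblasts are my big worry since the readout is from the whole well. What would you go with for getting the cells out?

Go with sequential trypsin/DNase and a small Percoll gradient. Trypsin releases trophoblast from the surface while largely sparing the fibroblast-rich cores. Collagenase opens those cores, and explants give fibroblasts time to take over.

Before 3, order DNase I, Percoll and 70 µm strainers, plus CK7 and vimentin antibodies if you can't borrow them and the budget stretches. Add plain 2.5% trypsin, which is cheap, because EDTA inhibits DNase. Your trypsin-EDTA will do in a pinch with about 5 mM magnesium and 1 to 2 mM calcium added.

These are human-based starting conditions. Trim off maternal tissue and membranes, wash well and mince. Shake at 37°C in 5 to 10 ml of HBSS with calcium and magnesium, 0.25% trypsin and 0.2 mg/ml DNase, in 15 to 20 minute rounds. Quench each harvest in serum and inspect it before pooling, since the first is often mostly debris. Three or four rounds may do, but in early rhesus placenta the best yield and purity can come after the third. Marmoset may differ, so take your first prep to about eight rounds, process early and late pools separately, and let yield, attachment and staining decide which to keep. Keep the leftover tissue until you've counted. If little comes off, try another round, then collagenase as a rescue, keeping that fraction separate.

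Strain, layer over 25% and 60% Percoll in a 15 ml tube, and spin at 1,200 g for 20 minutes with the brake off. Collect and wash the interface. With under a million or so cells, skip the gradient and just lyse the red cells. Allow four to five hours overall, or six to seven with eight rounds.

Expect a few million cells at best, so use collagen-coated 96-well plates at about 80,000 per well. Rinse the next morning and assay within 24 to 48 hours, before fibroblasts multiply, or nearer 72 if you need syncytia. Stain a sister well each time, counting only CK7-positive, vimentin-negative cells towards purity, since some cells carry both. Include a cytochalasin B control for background uptake. If purity is below about 90%, add a 20 minute preplate next time. I'd skip beads for now, as human antibodies may not recognise marmoset.

Fill the assay first, and freeze any extras in 90% serum with 10% DMSO.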